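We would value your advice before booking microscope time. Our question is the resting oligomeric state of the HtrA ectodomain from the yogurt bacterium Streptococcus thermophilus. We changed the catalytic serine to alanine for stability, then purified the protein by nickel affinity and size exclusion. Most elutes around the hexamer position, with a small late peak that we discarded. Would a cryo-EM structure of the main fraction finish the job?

Profiles like yours can arise when the inactivating mutation drives an otherwise monomeric HtrA to assemble. Trapped host peptides or changes in the protein itself may be responsible, so even a refolded sample cannot speak for the wild type. Cryo-EM could give a handsome hexamer while largely missing the monomers.

1. Revert the alanine, keeping the tag and boundaries unchanged. This matters most.
2. Purify both proteins natively and save all peaks, including the late one. Self-digestion may prove negligible.
3. Check the wild type for full length by SDS-PAGE and for β-casein cleavage at 37°C, using 10 µM of each protein.
4. Compare both on a calibrated column at 10, 50 and 200 µM, and across pH 6 to 9.
5. Divide apparent mass by sequence mass, resolving doubtful ratios by multi-angle light scattering.

Take the resting state from intact, active wild type without substrate, and do not presume a trimer. Call a hexamer absent from that sample mutant-associated. The precedent is slim, so yours may behave differently, and assembly on membranes or substrate remains possible.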